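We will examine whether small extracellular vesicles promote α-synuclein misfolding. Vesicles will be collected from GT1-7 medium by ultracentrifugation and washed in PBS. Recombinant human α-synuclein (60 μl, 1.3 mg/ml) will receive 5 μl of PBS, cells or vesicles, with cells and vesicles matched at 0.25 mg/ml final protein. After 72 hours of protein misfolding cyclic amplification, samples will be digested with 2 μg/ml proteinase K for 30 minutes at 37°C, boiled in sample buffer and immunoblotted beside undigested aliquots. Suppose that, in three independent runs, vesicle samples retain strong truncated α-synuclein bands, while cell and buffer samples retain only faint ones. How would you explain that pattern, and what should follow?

Your truncated bands are informative in themselves. Proteinase K readily destroys disordered α-synuclein monomer, whereas in fibrils it trims the exposed ends and leaves a protected core.

I did consider whether the vesicles could simply be blunting digestion. They add only about 0.25 mg/ml protein to 1.2 mg/ml α-synuclein, and your cell samples add the same amount, so substrate competition is a poor explanation. Strong inhibition should preserve full-length protein, whereas truncation shows that the enzyme is working. Membrane binding could shield part of the molecule, but each bound α-synuclein needs dozens of lipids. With roughly a few hundred micromolar lipid at most against 83 μM α-synuclein, that would probably protect only a few percent, and reversibly. It is unlikely to give strong bands relative to your undigested aliquots.

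The likeliest explanation is therefore that the vesicles promote conversion of α-synuclein into protease-resistant aggregates during amplification, more effectively than cell material at equal protein. Their membranes may concentrate the protein and aid nucleation. The faint bands in the other samples fit a low level of spontaneous aggregation.

Next, quantify resistant signal against the undigested input, and confirm fibrils by thioflavin T and electron microscopy. Digesting an unamplified mixture, or adding vesicles to an amplified buffer reaction just before digestion, would cheaply confirm that shielding is minor. Then run a time course and test whether the products seed fresh monomer. Gradient-purified vesicles and liposomes made from their lipids would show whether the activity belongs to the vesicles themselves and whether lipid is sufficient.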